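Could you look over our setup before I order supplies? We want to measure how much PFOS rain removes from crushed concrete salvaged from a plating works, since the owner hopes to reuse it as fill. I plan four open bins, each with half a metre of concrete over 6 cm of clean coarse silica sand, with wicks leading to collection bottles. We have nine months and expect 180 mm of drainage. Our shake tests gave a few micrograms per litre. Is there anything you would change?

Leave out the sand and support the concrete on fine stainless mesh over a perforated plate. Once your wicks drain that sand, it will contain enough air-water interface to store much of the PFOS released in nine months. The bottles could then suggest that the fill is safe while it is leaching steadily.

You can check this for any proposed bed. Use its retention curve, your flow rate and the wick suction to estimate the operating water content θ. Calculate interfacial area per volume as A = (ρg/γ)∫h dθ, integrating suction head h from θ to saturation. The factor ρg/γ, water density times gravity over surface tension, is about 13.6 cm⁻². Then calculate the drainage required for breakthrough, D = L(θ + KA), for thickness L. At your concentrations, begin with an interfacial partition coefficient K of 0.15 cm.

With θ around 0.07 and A around 43 cm⁻¹, every centimetre costs about 65 mm of drainage. Your bed would need 390 mm, more than twice what you expect. Aim for about a tenth of total drainage or less, which is 18 mm. The inputs have little validation and may be off severalfold, but the bed misses that target across the reported K range of 0.03 to 0.6 cm.

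If you cannot do without a bed, use the least coarse gravel that works. Keeping the sand would mean modelling its retention and running much longer.

My mesh recommendation comes from the mechanism and needs testing. Drip PFOS and a conservative tracer through a spare base at realistic unsaturated rates, and see whether they arrive nearly together. Pouring a bucketful through could give excellent recovery from an unsuitable base.

Fill the bins without flooding them, and do not take a small early pulse for the main breakthrough. At dismantling, extract any underlayer with its pore water, and report its PFOS alongside that in the concrete and leachate.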